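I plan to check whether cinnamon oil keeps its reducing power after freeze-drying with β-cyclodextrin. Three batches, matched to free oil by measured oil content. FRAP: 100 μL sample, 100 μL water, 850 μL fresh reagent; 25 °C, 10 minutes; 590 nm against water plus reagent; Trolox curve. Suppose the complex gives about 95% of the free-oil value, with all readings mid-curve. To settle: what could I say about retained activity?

I picture a molecule of eugenol, likely the oil's main reductant even where cinnamaldehyde is more abundant. During complexation it enters a cyclodextrin cavity or stays outside. During freeze-drying it is cold and under vacuum, where evaporation is a greater threat than oxidation. Matching by measured oil content accounts for overall loss, although the retained mixture could shift somewhat in composition.

Next it is dissolved and diluted about tenfold into acidic reagent. Would it remain trapped? Inclusion is weak and rapidly reversible, so dilution favours release, and oxidation of free molecules draws more out. Ten minutes is ample for that exchange. Its reaction with ferric iron may be unfinished, but the free oil gets the same time, and any shielding would lower the complex's reading.

Could the carrier supply the colour instead? The water blank would not subtract that. But β-cyclodextrin is a closed ring with no reducing end, and its hydroxyls are essentially unreactive towards this reagent at 25 °C. To conceal a real loss it would need to produce a sizeable part of a mid-curve signal, whereas I expect something close to blank.

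I could therefore say that the freeze-dried complex retains about 95% of the free oil's ferric-reducing power per unit of oil present, under these assay conditions. I would read that as essentially preserved activity, without treating the 5% gap as demonstrated damage. How much of the starting oil was recovered is a separate figure.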